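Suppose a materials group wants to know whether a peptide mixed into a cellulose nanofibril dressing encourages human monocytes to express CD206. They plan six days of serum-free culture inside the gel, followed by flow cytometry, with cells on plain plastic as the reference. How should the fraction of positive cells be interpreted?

The difference from plastic has two terms: gel minus plastic, and peptide-loaded gel minus gel. It measures the peptide only if the first term is zero. That is roughly true for unmodified nanocellulose. Phosphorylated gel, however, raises positivity from about one fifth to four fifths unaided, rivalling M-CSF plus IL-4 on plastic. Carboxylated and sulfated gels apparently contribute less. Both terms must therefore be measured. For each donor, run loaded gel, peptide-free gel, and plastic with and without cytokines. Credit the peptide only with the increase over its own gel.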